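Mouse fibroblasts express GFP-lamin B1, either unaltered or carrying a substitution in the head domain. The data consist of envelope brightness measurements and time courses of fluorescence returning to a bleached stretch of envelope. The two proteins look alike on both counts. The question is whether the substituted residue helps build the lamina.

Rim signal comes from molecules held by polymerization, by their farnesyl anchor, or by both. Recovery requires bleached molecules to leave, and either attachment can delay that. Weakening polymerization alone may therefore change neither brightness nor recovery.

It follows that exposing the defect requires removing the other attachment. Change the CaaX cysteine to serine in both proteins, and measure them alongside the originals. Since this itself weakens rim targeting, compare mutant with wild type within each background. A gap appearing only without farnesylation suggests masking. Direct evidence is limited to fly lamin, so let this comparison decide for mouse.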